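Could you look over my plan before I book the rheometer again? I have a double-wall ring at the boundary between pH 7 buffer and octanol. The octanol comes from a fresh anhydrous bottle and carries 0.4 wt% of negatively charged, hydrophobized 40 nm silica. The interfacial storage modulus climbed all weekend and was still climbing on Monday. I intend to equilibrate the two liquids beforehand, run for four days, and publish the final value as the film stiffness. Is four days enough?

That final value could assign a film stiffness to a pile of sediment. The interface is usually negative and can repel your silica, while water entering octanol appears to make the particles aggregate and sink. The ring feels that deposit too. Equilibrating the liquids supplies water from the start and may worsen it.

The evidence for this is indirect, so check your own dispersion first.

1. Stand it for four days in dry, partly wet and saturated octanol, and in dry octanol over buffer. Match the trough's material and oil depth, and follow haze and supernatant concentration.
2. Estimate deposited monolayers as N ≈ ΔcH/(0.6ρd), using mass lost per volume Δc, oil depth H, particle density ρ and diameter d.
3. If water promotes settling, start dry and interpret only the period before appreciable deposition.
4. Compare pendant drop tension with a particle-free blank at several pH values, ideally including positive particles as a control. A decrease supports adsorption once impurities are excluded.

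If haze and unchanged tension accompany the endless rise, report probable sedimentation with no evidence of spontaneous adsorption.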